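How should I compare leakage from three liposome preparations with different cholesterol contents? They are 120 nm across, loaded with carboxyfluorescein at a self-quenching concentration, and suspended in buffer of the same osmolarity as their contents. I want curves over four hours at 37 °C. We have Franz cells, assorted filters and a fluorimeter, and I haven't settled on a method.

Osmotic bursting would be most people's first thought, but your matched buffer deals with that. Release tests also tend to route the sample through a porous material, which can keep part of it, much as cotton loses proteins from fish mucus, probably by adsorption. In Franz cells, a membrane can even reorder vesicle formulations while treating free drug normally.

For that to happen, there has to be a separating membrane, and your cargo needs none. Concentrated carboxyfluorescein is dim inside liposomes and brightens on escape, so you can read release directly in the suspension.

Use the ordinary cuvette assay. Dilute to equal lipid concentrations, record the starting fluorescence F0, follow F for four hours, then add detergent to obtain Fmax. Percentage leakage is 100 × (F − F0)/(Fmax − F0).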